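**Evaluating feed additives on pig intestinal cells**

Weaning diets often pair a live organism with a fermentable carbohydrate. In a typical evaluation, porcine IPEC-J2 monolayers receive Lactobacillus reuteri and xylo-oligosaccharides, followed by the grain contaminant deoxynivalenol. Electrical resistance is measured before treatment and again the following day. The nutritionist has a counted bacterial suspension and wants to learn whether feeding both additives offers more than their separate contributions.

Titrate the bacteria in challenged wells, centering on 10⁵ cfu/mL and covering 10³ to 10⁸ in tenfold steps. Run each with and without carbohydrate, alongside carbohydrate-only and challenge-only controls. Keep the dose where the pair's gain in retained resistance most exceeds both separate gains added together.

Lactobacilli multiply overnight, so customary inocula above 10⁷ can obliterate synergy. Unchallenged monolayers may tolerate such overdoses, while protective wells may acidify to pH 5, so neither observation selects the dose. This guidance comes from a different system, so repeat the series to establish your own optimum.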